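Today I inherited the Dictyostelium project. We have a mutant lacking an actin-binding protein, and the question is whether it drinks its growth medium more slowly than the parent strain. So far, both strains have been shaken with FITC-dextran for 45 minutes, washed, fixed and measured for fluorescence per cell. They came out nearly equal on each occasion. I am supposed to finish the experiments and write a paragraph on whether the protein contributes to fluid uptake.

What I have is entry minus exit. Some cells return fluid very quickly, with fly S2R+ cells shedding around two-fifths in five minutes. Disrupting their actin with Latrunculin A slows both directions, so a large entry defect disappears in long pulses. My mutant might do likewise. That evidence is narrow and amoebae may keep different time, so I must check.

First I will give both strains 1–2 mg/mL dextran for just 1 minute, timing each sample, then add 3, 5 and 10 minutes. Dim cells will get more dye or better detection, but no extra time.

Separately, I will load for about 2 hours, wash, and follow the fraction retained, sampling closely over the first 5 minutes. Fixed samples get 30 mM ammonium chloride so that quenching cannot pass for release. The initial fractional loss per minute gives k, and my pulse should stay under 0.2/k. Since long loading can understate k, I also want linear early uptake.

A fading deficit plus slower release would implicate both directions. For now I can only write that net accumulation is unchanged.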